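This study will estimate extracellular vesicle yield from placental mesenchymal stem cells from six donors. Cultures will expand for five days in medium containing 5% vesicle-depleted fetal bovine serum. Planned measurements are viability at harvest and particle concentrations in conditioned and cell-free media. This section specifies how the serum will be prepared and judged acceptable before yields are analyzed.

Five days of expansion requires growth factors to survive depletion. We therefore exclude 100 kDa ultrafiltration, which removes most protein and can slow proliferation without lowering viability, even at 10% serum. Serum will instead be brought to 10% w/v polyethylene glycol 6000, incubated overnight at 4°C and centrifuged (1,500 × g, 30 minutes). The sterile-filtered supernatant should be comparably depleted, with roughly fourfold more protein. Because supporting evidence is narrow, yields will be analyzed only once five-day cell counts prove comparable to those in dilution-matched untreated serum (4%).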